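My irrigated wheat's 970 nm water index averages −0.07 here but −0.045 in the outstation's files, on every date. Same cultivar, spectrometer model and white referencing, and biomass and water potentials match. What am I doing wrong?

Probably nothing. A steady offset between otherwise matching crops most likely comes from the two instruments or their processing. Yours amounts to about 5% in the ratio of the two bands. Units of the same model with different mirrors or gratings can disagree near 970 nm even after white referencing, possibly because silicon detectors are weak there, so stray light and dark correction errors, which the panel doesn't cancel, matter more.

Look up each unit's mirrors, grating and upgrades by serial number. Check processing too, because it costs nothing. Run raw spectra from both sites through one script, using (R970 − R900)/(R970 + R900) with identical band widths and smoothing. Published versions also use 850, 880 or 920 nm as the reference, so the same column name can hide different calculations. If the gap disappears, just recompute the files.

If it remains, put both instruments side by side for one clear midday. Warm them up for 30 minutes, take fresh dark readings, and keep the panel peak near 80% of full scale. Scan about 20 plots ranging from wet to dry with both simultaneously, using one panel and the same height, angle and field of view. A gap that persists is instrumental. Check that both show the atmospheric oxygen dip near 760 nm in raw counts, and that a capped reading sits at zero after dark correction. A displaced dip calls for wavelength recalibration, while a drifting zero calls for more frequent darks and shading the instrument. If travel is awkward, mail over a stable wavelength standard with near infrared features and compare scans of that, though a correction still needs paired canopy readings.

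If the instruments agree side by side, look at how each team measures. An oblique view sees more foliage and less soil, making the index more negative, and field of view, row direction and time of day also contribute. Agree on a straight down view, the same foreoptic and height, and readings near solar noon.

Your existing data should still be usable. Plot each paired difference (yours minus theirs) against the pair's mean. If there's no trend, add the mean difference to their values. Otherwise use Deming regression, which allows for error in both instruments. Check the correction on fresh plots, preferably another day, and trust only site differences exceeding the combined calibration and sampling uncertainty. Without paired readings, analyze deviations from each site and date's mean, which also removes any real site difference. Just don't interpret the raw gap as wetter wheat.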